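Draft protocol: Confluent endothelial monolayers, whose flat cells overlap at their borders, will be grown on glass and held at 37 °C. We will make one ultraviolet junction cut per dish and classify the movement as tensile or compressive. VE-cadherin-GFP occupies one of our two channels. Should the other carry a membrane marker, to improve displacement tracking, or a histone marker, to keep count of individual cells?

Comments: Cooling could alter contractility, but the temperature control covers that.

The choice matters because the whole cell layer may be scarcely deeper than the laser's damage. Under those conditions a shot can destroy more than its target, and whatever is unlabelled drops out of the explanation. The spare channel should reveal what else might be hit.

A nucleus near an overlapping border is such a candidate. In the Drosophila amnioserosa, nuclear hits correlate with outward movement where other cuts move inward, and the cause is unknown. Endothelium may behave differently, but a similar effect would inflate your tensile category. A membrane marker wouldn't directly show these hits, so choose the histone and proceed as follows.

1. Measure the width and depth of damage in pilot cuts.
2. Take a two-colour stack just before firing, and select a junction with no nucleus inside that zone.
3. Reimage the nuclei, and score hits blind to movement.
4. Where nuclei do underlie junctions, cut some deliberately, and tabulate direction against hits.
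5. Infer tension only from outward movement after cuts that left nuclei unharmed.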